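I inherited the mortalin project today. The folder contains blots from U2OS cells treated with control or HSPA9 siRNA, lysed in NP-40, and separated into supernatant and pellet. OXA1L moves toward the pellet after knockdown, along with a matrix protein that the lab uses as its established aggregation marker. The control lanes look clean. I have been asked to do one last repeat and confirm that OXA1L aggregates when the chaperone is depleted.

OXA1L crosses the inner membrane several times, whereas our marker lives in the matrix. Sharing a pellet therefore need not mean sharing a state. NP-40 could be leaving OXA1L in readily dispersed material, and another identical repeat would never reveal it.

I'll make lysates at 2 mg/mL, save input, and sonicate half of each before the spin, trying eight 5-second pulses on ice without foaming. Both halves get 20,000 × g for 15 minutes at 4°C. I'll wash the pellets twice in PBS and mix them hard for an hour in one lysate volume of buffered 8 M urea with 1% SDS. Equal loading volumes will give me pellet/(pellet + supernatant), and the inputs will show recovery and total abundance.

There is little precedent for the settings, so I need to see the marker stay down while SOD2 and VDAC come out. I'll back aggregation if the extra OXA1L also stays down. Otherwise I'll write "detergent-insoluble but sonication-sensitive" and leave its folding an open question.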